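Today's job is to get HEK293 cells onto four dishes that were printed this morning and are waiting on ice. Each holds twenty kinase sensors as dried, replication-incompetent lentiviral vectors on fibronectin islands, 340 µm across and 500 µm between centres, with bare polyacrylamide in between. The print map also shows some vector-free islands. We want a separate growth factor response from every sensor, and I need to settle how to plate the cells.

I need one construct per island. My instinct is to rinse before plating and again after attachment, but each rinse can spread constructs to neighbours, perhaps by sweeping vector or barely attached cells across the gaps. Left alone, the vector mostly stays put. I will therefore add cells gently to the unrinsed print, give them 30 undisturbed minutes at room temperature, and carry the dishes smoothly to the incubator without changing the medium. Only one laboratory's qualitative experience supports this, so I will check my vector-free islands for fluorescent cells.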